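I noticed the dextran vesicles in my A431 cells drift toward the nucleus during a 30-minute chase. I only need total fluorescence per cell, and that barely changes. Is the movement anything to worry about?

No, that movement is expected. Macropinosomes form at the cell edge and travel inward along microtubules as they mature, so a drift toward the nucleus over 30 minutes is normal. A steady total is what you would expect if the dextran is changing position while mostly staying inside the cell, and you can carry on with your measurement.

Just make sure the measurement captures the signal wherever it sits. Draw the region around the whole cell and use background-subtracted integrated intensity, since spot counts and sizes change as vesicles cluster and fuse. On a confocal, sum a stack covering the full cell height, because the cell is thicker near the nucleus and vesicles can leave a single plane. Set the exposure using a late, bright sample so that the clustered vesicles don't saturate the detector. If you read the cells by flow cytometry, position hardly matters at all.

Keep the pulse and chase times the same across conditions. If you later extend the chase and see the total fall, the usual explanations are recycling of dextran to the medium, which A431 cells can do, or quenching by acid if the label is FITC. Tetramethylrhodamine or an Alexa Fluor label avoids the quenching. With your total barely changing, neither calls for a change now, and if uptake is all you need, you could save time by reading straight after the washes.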